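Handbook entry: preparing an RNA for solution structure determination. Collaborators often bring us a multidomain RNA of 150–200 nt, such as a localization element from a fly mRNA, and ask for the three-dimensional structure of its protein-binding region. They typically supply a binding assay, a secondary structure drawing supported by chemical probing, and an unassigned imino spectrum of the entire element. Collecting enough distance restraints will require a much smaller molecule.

Establish the construct's ends experimentally first. A piece cut from the drawing can give excellent restraints for the wrong fold.

1. Record the parent's 1D imino spectrum, starting with 20 mM MES, pH 6.0, 50 mM NaCl and 298 K. Mild acidity exposes more noncanonical signals. Keep conditions fixed so that differences reflect the RNA.

2. Delete 10, 20, 30 and 40 nt from each end simultaneously, continuing to the binding region. Regular spacing avoids reliance on models, which can invent or overlook stems. Count any residues added for transcription, since they can pair too.

3. Check for both gains and losses. Even one clear new peak suggests non-native pairing. Flank signals are expendable, but core signals are not. Treat a peak as core for now if any shorter fragment has it at the parent's position.

4. **Keep going after a failure.** Mix forward and reverse primers to make unequal deletions in 10-nt steps, including products smaller than the failed ones. Half of a severed helix probably finds a new partner, so deleting it can restore the fold. Returning parent peaks mark a promising boundary.

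5. **Finish one nucleotide at a time.** When adjacent fragments differ, for example with extra peaks in the longer and absent peaks in the shorter, test between them even though neither passes. Anchor one end and build up from the shorter fragment, then try reducing the other end. One or two terminal residues can stabilize a distant hairpin, so steps of 2–3 nt may skip the answer.

6. Select the smallest fragment with the complete core pattern and nothing new. Overlay its imino NOESY on the parent's and test protein binding. Only then guide assignment with models that fit the observed noncanonical pairs.

This procedure rests on limited, magnesium-free experience, with fine scanning only at a 3′ end. Your own scan will show how sensitive your RNA is. Matching spectra do not guarantee matching tertiary structure, and a single-domain RNA may have no separable core.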